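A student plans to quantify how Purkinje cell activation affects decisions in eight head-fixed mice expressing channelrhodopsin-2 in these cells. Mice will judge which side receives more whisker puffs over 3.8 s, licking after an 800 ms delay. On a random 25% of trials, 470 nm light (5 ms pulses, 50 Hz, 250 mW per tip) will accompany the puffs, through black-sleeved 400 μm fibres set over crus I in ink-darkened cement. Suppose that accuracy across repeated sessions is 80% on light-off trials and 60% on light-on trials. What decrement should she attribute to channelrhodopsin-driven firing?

The light dose deserves a look before you subtract. A 400 μm tip has an area of about 0.13 mm², so 250 mW gives roughly 2,000 mW/mm² at its face. Channelrhodopsin-2 works at about 1 to 10 mW/mm² and approaches saturation not far above that. Extra light recruits deeper cells, but nearby it mostly adds heat, which keeps rising with power.

At a 25% duty cycle, each tip delivers about 63 mW on average, or 240 mJ per trial. Warming a cubic millimetre of brain by one degree takes roughly 4 mJ. Heat spreads about a millimetre in a few seconds, while blood flow removes it over tens of seconds or longer, and the 15 ms gaps allow little cooling. Even allowing for scattering and losses in any intervening bone, I would roughly expect local warming of several degrees, possibly ten or more. One or two degrees can alter neuronal firing, so this is ample to disturb crus I without any opsin. The warming occurs during the puffs on light-on trials and persists into the delay, so random interleaving cannot remove it. Repeated injury could also lower the light-off baseline.

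A visible flash could distract the mice too. The sleeves and dark cement should largely stop external leakage, although some light may travel through tissue. That is a smaller concern than heat, which the shielding does nothing to prevent.

She can report a 20 percentage point decrement from illumination, but she cannot tell how much comes from channelrhodopsin-driven firing. She should lower the power to the minimum that reliably drives Purkinje cells in recordings, probably a few to around ten milliwatts, and test opsin-negative mice with identical implants and light. The decrement in expressing mice minus that in controls, at this lower power, is the figure to attribute to the opsin.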